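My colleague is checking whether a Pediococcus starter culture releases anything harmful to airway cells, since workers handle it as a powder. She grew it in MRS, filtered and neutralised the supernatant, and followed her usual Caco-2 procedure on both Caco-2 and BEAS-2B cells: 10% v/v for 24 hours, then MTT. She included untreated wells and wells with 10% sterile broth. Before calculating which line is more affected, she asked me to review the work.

First find out how much sterile MRS each line can bear, and choose the dose from that. About 3% can halve the BEAS-2B signal in a day, while H69 cholangiocytes need around tenfold more, so experience with Caco-2 cannot justify the airway dose. Her broth control was sensible, but at 10% she will probably be dividing one remnant of signal by another. Neutralising does not remove the broth's toxicity. I recommend repeating the work as follows.

1. Match the pH of uninoculated broth to the neutralised supernatant. Keep the medium, seeding density and exposure time intended for the final assay, as longer exposure can lower tolerance.

2. Add 80 µL of broth to 1,920 µL of medium to make 4%. Carry 1 mL into 1 mL of medium six times in succession, reaching 0.0625%. Dilute the supernatant identically, and extend towards 40% if Caco-2 proves tolerant.

3. Calculate viability as 100 × (treated − blank)/(untreated − blank). Take the highest broth dose leaving about 90% as each line's ceiling. It may be under 1% for BEAS-2B. A loss of 30% or more counts as cytotoxic.

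4. Below the ceiling, divide supernatant viability by matched broth viability. Also plot both relative to untreated cells. If the curves overlap, no harm from Pediococcus has been demonstrated.

5. Compare the lines at a dose both tolerate. Alternatively, compare their ratios of broth IC50 to supernatant IC50, with confidence intervals, where IC50 is the dose that halves the signal. Retain 10% only as a reference.

6. If greater exposure is needed, collect the material retained by a 10 kDa filter and dilute it in RPMI. This keeps vesicles and large molecules but loses small metabolites.

The tolerance figures have a narrow evidence base, and the responsible ingredient is unknown, so her own titration must decide.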